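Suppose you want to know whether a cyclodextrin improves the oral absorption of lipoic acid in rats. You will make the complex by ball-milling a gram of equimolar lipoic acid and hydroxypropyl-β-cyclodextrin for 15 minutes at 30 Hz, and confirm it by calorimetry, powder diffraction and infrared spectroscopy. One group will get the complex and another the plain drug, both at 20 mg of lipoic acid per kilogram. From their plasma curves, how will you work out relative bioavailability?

You will divide each area under the curve by its dose and take the ratio. So look hard at that dose, because it matters more here than any curve fitting.

Milling this pair under these conditions can leave the powder roughly a third short of drug, even with the jar held at 20 °C. Weigh it as though the recipe were its composition, and a formulation that raises absorption by half could appear to do nothing.

Will your three instruments warn you? They won't. The depleted powder loses its melting peak, diffracts weakly and shows a shifted carbonyl band, much as a good complex does. Perhaps impacts degrade the drug, or perhaps it stays intact on the jar and balls. That question is unsettled.

Make the complex by spray-drying, which preserves essentially all the drug. For each gram of solids, dissolve 0.87 g of cyclodextrin in 50 mL of water. Add 0.13 g of lipoic acid and dissolve it at 40 °C. Feed the solution at about 4.4 mL/min with a 120 °C inlet, aiming for a 54 °C outlet. You will get an amorphous powder that dissolves quickly and flows very poorly. Keep it in the dark, since it is still sensitive to light.

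Then, before any animal is dosed, dissolve several weighed portions in 1:1 methanol and water. Assay them by HPLC on a C8 column at 215 nm, and compare the result with the nominal 130 mg per gram. Troubleshoot anything well above 100%. At full content, 20 mg of drug is about 154 mg of powder.

Please don't try to rescue the milled batch by adding a standard extra scoop. The size of the shortfall is too uncertain for that. Spray-dry, assay, and put the verified dose into your bioavailability ratio.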